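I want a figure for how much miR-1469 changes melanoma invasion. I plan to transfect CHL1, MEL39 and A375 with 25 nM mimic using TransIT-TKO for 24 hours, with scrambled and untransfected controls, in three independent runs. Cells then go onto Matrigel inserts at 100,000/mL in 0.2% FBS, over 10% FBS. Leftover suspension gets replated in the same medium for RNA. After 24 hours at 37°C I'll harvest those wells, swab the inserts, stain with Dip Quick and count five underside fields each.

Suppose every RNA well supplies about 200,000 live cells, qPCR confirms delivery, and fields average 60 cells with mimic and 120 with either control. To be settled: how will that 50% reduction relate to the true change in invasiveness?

I first ask what a Matrigel insert assumes about its cells. It was developed for adherent tumour cells that survive a day in low serum, cross basement membrane towards an attractant and stay attached underneath. These adherent melanoma lines fit that description, and any pigment should matter little when I am counting stained cells.

My main worry would be that the mimic kills cells, leaving fewer to cross. To explain 60 against 120, it would have to roughly halve the viable population. But the RNA wells hold the same transfected suspensions, in the same medium, for the same 24 hours, and each supplies about 200,000 live cells. With equal volumes plated, that excludes anything near a twofold difference in survival or growth. Death confined to the inserts is conceivable, but I have little reason to expect it, since matrix attachment generally supports survival.

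I also consider whether controls could multiply faster after reaching the 10% serum underneath. They would need a whole extra doubling in whatever remains of the 24 hours after crossing. That is implausible, particularly with no growth difference in the parallel wells. Agreement between scrambled and untransfected cells also argues against an effect of transfection itself.

I therefore expect the 50% reduction to be a fair estimate of the true reduction in Matrigel invasion under these conditions, without appreciable inflation from cell loss. I would report invasion at about half the scrambled control, calculated separately for each line. That figure covers both movement and matrix penetration, which uncoated inserts could separate if the mechanism matters.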